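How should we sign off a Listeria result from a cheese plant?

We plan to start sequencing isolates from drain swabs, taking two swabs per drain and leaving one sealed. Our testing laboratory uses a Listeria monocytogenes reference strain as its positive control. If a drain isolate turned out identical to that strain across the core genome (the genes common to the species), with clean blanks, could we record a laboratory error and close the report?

A core-genome match shows close relationship, but does not show where a bacterium entered the sample. In the lineage of the Salmonella Typhimurium control ATCC 14028, field isolates with no known laboratory link are often identical to laboratory stocks. Whether Listeria controls behave that way is not established. If yours does, closing the report could leave real Listeria in the plant.

Ask every laboratory involved whether it holds the strain and handled it alongside your swab. Send the sealed swab, or a fresh one, to a laboratory that does not keep it, and sequence whatever grows. Retesting the first isolate would simply carry any contamination forward.

Confirmed regrowth means treating the strain as present and tracing its possible routes into the plant. No regrowth plus simultaneous handling means suspecting contamination and auditing the batch. Anything else remains unresolved.

A follow-up comment asks, "Will that definitely give us an answer?"

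No. Cleaning or patchy growth can make a second swab negative, and a positive does not identify the route. Keep the report open, apply your usual response to a positive drain, and send the duplicate.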